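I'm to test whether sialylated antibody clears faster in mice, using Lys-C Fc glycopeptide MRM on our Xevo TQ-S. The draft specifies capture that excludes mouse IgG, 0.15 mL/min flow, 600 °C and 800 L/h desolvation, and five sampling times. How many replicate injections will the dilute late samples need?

Host antibody would be the obvious concern, but the capture removes it.

What catches my eye is a forceful step trusted to do just one thing. Anything else susceptible may react too, yielding convincing false signals. In DNA footprinting, chemistry aimed at purines also cuts aminoallyl-dU, by an unknown route, and the bands mimic guanines.

My spray could likewise make smaller glycoforms out of sialylated ones. I'd underestimate the very population I'm tracking, and replicates would only repeat the error.

So source tuning comes first. Here fragmentation can follow drying temperature, gas flow and, more weakly, capillary voltage while ignoring a cone ramp. With a pure sialylated standard, I'll measure desialylated area over desialylated plus intact area, varying all three factorially around 400 °C, 400 L/h and 3 kV. I'll minimize that ratio while preserving usable signal, then set replication from the scatter at late-sample concentrations.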